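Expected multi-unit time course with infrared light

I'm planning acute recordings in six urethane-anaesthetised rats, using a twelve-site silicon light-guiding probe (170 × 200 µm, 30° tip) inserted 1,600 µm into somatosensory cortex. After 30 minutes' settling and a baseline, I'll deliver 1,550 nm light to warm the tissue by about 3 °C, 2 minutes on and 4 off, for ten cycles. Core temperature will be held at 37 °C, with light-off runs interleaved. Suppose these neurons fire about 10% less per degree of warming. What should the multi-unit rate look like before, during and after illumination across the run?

A 170 × 200 µm shank is large enough to injure neurons along its track, which raises the question of whether lost firing could reflect damage. That injury largely precedes the baseline, however, so it lowers the number of neurons recorded in both light and dark periods. Heating takes the tissue to about 40 °C at most, for two minutes at a time, which is very unlikely to kill cells. Cell loss would also produce a lasting decline and could not account for recovery after each pulse.

You should therefore see repeated, reversible suppression. The rate should be broadly steady beforehand, apart from urethane's usual state fluctuations. At light onset it should fall over seconds to tens of seconds as the tissue warms, levelling off at about 73% of baseline (0.9³), a drop of roughly 25–30%. After light offset it should recover as the tissue cools, well within the four-minute gap.

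Across the hour, expect ten similar dips from a roughly constant baseline, with no corresponding dips in the light-off runs.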